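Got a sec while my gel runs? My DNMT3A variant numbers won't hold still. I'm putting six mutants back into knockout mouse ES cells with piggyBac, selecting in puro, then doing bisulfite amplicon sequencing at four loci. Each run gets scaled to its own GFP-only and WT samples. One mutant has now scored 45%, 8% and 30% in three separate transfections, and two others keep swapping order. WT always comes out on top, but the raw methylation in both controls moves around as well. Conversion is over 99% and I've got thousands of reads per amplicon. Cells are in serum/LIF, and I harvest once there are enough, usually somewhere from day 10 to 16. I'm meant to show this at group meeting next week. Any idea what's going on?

My best bet is harvest day. Methylation keeps accumulating, so weak mutants catch up as WT plateaus. In order, I'd tackle:

1. Timing. Plot your existing raw values against harvest day, then fix one day, ideally before WT plateaus in a day 6, 10 and 14 pilot.
2. Expression. PiggyBac copy number varies between pools, and puro won't equalize it. Blot leftover pellets, and sort on a linked reporter if levels track scores.
3. Background. DNMT3B, if still present, fluctuates with cell state in serum/LIF and could explain your shifting GFP control. Standardize density, passage and serum lot, falling back on Dnmt3a/3b double knockouts.

For group meeting, show raw methylation by locus and run, labeled with harvest day, and hold off ranking until you've run three parallel transfections harvested together.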